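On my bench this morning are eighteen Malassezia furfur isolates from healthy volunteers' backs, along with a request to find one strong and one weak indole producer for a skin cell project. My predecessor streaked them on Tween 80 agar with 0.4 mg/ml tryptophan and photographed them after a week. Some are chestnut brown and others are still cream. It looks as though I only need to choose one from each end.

I cannot trust cream yet. At this dose, Tween 80 agar can hide capable strains, because pigmentation depends on carbon and inorganic sulfur as well as nitrogen. I will rescreen everything on peptone-free mDixon: per litre, 36 g malt extract, 10 g ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar. I will compare 0, 0.1, 0.25 and 0.5 mg/ml tryptophan at 30 °C on days 4 and 8. Pale isolates then get ten days on glucose, salts and lipid agar containing sulfate. My weak candidate must grow well and stay pale on both.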